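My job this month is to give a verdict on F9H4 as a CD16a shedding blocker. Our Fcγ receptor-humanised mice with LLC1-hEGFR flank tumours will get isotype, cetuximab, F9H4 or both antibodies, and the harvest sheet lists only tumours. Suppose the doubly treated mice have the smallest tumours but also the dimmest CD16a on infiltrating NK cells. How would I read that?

I should expect that result even with an active blocker. In this model, the pair lowers tumour CD16a while inhibiting growth, for reasons that remain uncertain. The rescue shows up on blood NK cells, so I need blood on the harvest sheet.

I will first check that cetuximab alone reduces the CD16a-positive share of blood NK cells against isotype, then see whether F9H4 prevents it. Staining cannot prove that cleavage is blocked. If I see that rescue, though, my verdict will be that F9H4 is systemically active.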